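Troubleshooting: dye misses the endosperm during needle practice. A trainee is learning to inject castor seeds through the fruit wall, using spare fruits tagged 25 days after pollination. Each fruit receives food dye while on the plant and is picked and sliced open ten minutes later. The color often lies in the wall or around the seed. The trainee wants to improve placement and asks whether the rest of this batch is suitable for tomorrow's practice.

Keep using the batch. The likely fault is the depth or angle of the needle.

Fruit age matters when an injected seed must keep growing for about three weeks, as it does when Agrobacterium is used to test a gene's effect on oil. Castor seeds treated at 20–30 days nearly all abort over that interval, so those experiments start at about 40 days. These practice fruits are cut open after ten minutes, and their later survival has no bearing on where the dye goes.

Correct the placement in the ordinary way.

1. Slice open an untreated fruit of similar size and locate the endosperm. Note where each seed lies relative to the outer lobes.
2. Measure the distance from the fruit surface to the middle of the endosperm along your intended path.
3. Mark that distance on the needle, allowing for the whole bevel to enter the target tissue.
4. Fill the syringe, expel the air and check that dye flows freely. Replace a blocked or bent needle.
5. Support the fruit with forceps so that your fingers are clear, and insert the needle to the mark.
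6. Make a second small hole in the seed with another needle to relieve pressure. Deliver a little dye slowly, stopping if it runs back along the shaft.
7. Pick the fruit after the usual ten minutes and cut along the needle track.
8. Adjust one thing at a time. Color confined to the wall suggests that you stopped short, while color around the seed suggests a miss or a leak. Repeat until the endosperm stains consistently.

Record the successful depth alongside the fruit diameter, and measure again whenever you move to fruits of another size. There is no reason to postpone tomorrow's session.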